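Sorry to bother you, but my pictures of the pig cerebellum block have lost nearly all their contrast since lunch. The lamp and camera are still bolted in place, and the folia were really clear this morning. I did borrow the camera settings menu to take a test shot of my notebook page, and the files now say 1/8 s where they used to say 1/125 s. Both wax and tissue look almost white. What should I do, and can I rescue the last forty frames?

Set the shutter back to 1/125 s. At 1/8 s the sensor gets about 16 times as much light, or four stops, which explains the white images. Check that ISO, aperture and white balance also match a morning file, then take a test shot before cutting again. The folia should be back, with the histogram clear of the right edge.

Whether you can rescue the forty frames depends on how much has clipped, so work on copies:

- If you have RAW files, reduce exposure by four stops in the converter and inspect each color channel. One may retain the folia, although RAW usually has only about a stop of extra headroom.
- If you only have JPEGs, try the same channel check, but expect little. Pure white areas hold no detail and will just turn gray.
- If you kept the sections, stain and photograph them, then register them using the good frames on either side.

If the current face is still uncut, rephotograph it now to replace the last frame. Otherwise, record the unusable frames as missing and preserve their spacing in the stack. Interpolation may do for the gross outline, but don't measure fine folia from it.

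Saving the block settings as a custom preset makes this easy to undo next time.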